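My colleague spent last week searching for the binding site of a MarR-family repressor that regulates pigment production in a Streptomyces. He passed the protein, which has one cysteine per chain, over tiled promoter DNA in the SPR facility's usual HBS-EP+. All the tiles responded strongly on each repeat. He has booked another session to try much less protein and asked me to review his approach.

Dilution is the customary answer to widespread binding, but it cannot break disulfides and may erase a weak operator signal. That lone cysteine could bridge dimers, creating heavy assemblies that register on every tile.

He should spend the session repeating his original conditions with pre-reduced protein, adding fresh 1 mM DTT to both sample and running buffers. If just a few tiles remain positive, oxidation probably concealed the site. This behavior is known from only one repressor, so the comparison matters. Dilution, salt and competitor can follow if nothing changes.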